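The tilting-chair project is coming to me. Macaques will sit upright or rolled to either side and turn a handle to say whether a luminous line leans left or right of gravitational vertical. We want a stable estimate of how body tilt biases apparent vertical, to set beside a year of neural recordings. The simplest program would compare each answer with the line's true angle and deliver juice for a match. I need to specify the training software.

Scoring by true angle would penalize an animal for reporting the very bias I want. A simulated learner with one criterion per context responds by moving those criteria until the measured bias vanishes. Paying ambiguous trials randomly, always or never still costs it a substantial part. Monkeys' illusions can wear down over months, and I suspect criteria more than altered perception, so I should watch for this in the chair.

I'll begin with random payment near vertical and interleave upright trials as the neutral condition. The essential record is each tilt's bias minus the upright bias, from the first tilted session, adjusted for roll angle and line settings. While that stays level with narrow error bars, nothing needs changing. Even an obvious cue like body tilt need not lead an animal to use separate criteria.

For a downward trend, I want a second mode ready:

1. It fits all postures together using Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S), where x is line angle and Φ the cumulative normal. D is a decision bias spanning all postures. Each posture has lapses λ1 and λ2, noise S and perceptual bias P, set to zero upright.

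2. It takes moderately wide priors from previous sessions, since flat priors make early estimates jumpier.

3. It uses the prior means as boundaries until all angles have appeared in all postures, and then refits after every response.

4. It rewards rightward turns for angles above the posterior mean of P and leftward turns below, without adding D.

In simulation, this protects a steady bias, but follows a changing one poorly when separate criteria learn at animal-like speed. It also reads posture-specific criteria as perception, so it cannot retrieve what learning has hidden. Explaining a decline would take an independent measure of apparent vertical.

I'll build both modes. If the bias slips, I'll compare them on unfamiliar, matched, counterbalanced tilt conditions for about 30 sessions, and change over if the bias survives only under the second.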